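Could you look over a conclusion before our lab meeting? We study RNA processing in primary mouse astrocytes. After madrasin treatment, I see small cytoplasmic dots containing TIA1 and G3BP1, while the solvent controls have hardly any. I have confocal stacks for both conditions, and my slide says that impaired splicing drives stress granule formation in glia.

Change the slide to "madrasin induces TIA1/G3BP1 puncta". Unlike canonical granules, madrasin puncta typically lack eIF3b, eIF4B and RPS6 and resist cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours). Check those properties beside arsenite-induced granules.

Splicing inhibition actually suppresses assembly, which your nearly empty controls cannot show. Pretreat with solvent, madrasin or pladienolide B, then count positive cells with and without arsenite (0.25 mM, final 30 minutes). Look for a drop among the challenged cultures. The evidence comes largely from human cancer cells, so titrate in astrocytes.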